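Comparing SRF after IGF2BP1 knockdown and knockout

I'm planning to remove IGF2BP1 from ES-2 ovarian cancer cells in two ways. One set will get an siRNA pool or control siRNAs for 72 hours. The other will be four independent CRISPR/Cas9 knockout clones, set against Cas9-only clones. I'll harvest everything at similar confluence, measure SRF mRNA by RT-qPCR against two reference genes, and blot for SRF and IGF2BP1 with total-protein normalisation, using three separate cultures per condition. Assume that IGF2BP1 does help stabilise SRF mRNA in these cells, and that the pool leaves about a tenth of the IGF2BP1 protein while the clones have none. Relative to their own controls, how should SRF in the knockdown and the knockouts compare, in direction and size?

If IGF2BP1 protects SRF mRNA, removing it should speed decay and lower the steady-state level, but only to the floor set by transcription and the unprotected half-life. I would expect the knockdown to get most of the way there, since nine tenths of the protein is gone, although SRF protein may lag behind its mRNA.

I wonder first about off-target effects, which control siRNAs and Cas9-only clones cannot cancel because they lack the targeting sequences. To create a false agreement, though, unrelated siRNAs and guides would both have to lower SRF by accident. Pooling dilutes individual seed effects, and four clones should expose a sporadic mutation, even if they share a guide. I think this is unlikely to drive the result.

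Then I consider time. The knockouts will have spent weeks growing without IGF2BP1, and their controls face no equivalent pressure to adapt. Increased SRF transcription or help from IGF2BP2 and IGF2BP3 could soften the drop. Erasing it would require nearly complete compensation across four independent clones, and nothing here points to that. Partial compensation could, however, offset the small gain from removing the last tenth.

I also ask whether normalisation really cancels. ACTB would be a poor reference because SRF drives its transcription and IGF2BP1 binds its mRNA. If it fell alongside SRF, it would hide part of the effect. With two stable references outside that pathway, and total protein for the blot, I have little concern.

So I expect SRF mRNA and protein to fall in both the knockdown and the knockouts, by broadly similar amounts relative to their own controls. My rough estimate is about half of control, though the exact size depends on how strongly IGF2BP1 extends the half-life. The knockouts may be slightly lower, but clone-to-clone variation could easily hide that difference, and SRF should remain clearly detectable in both.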